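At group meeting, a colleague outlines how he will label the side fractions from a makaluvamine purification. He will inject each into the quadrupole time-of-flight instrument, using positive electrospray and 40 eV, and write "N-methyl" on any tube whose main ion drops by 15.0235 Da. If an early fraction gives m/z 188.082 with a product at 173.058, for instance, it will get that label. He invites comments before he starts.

His own example would be mislabelled. Those masses fit makaluvamine I, a compound with no methyl group that nevertheless loses •CH₃, and CH₄ as well, under his chosen conditions. Measuring the gap accurately establishes which atoms left, but it does not show that they were a methyl group in the intact molecule.

He should calibrate and inject makaluvamine I and an N-methyl standard such as makaluvamine A with his intended method. Seeing 173.058 or 172.051 from I disqualifies his rule. Each tube should then be named from its precursor formula and agreement with a reference spectrum. The calculated precursor is 188.0818 for I and 202.0975 for methylated A or C.

"Is that certain to sort out all my tubes?" he asks.

No, it will settle those for which he has a matching reference. An unfamiliar compound that is one CH₂ heavier could carry the extra carbon somewhere other than nitrogen. He should label the matched tubes, leave methylation blank on the others, and take any that matter to NMR.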